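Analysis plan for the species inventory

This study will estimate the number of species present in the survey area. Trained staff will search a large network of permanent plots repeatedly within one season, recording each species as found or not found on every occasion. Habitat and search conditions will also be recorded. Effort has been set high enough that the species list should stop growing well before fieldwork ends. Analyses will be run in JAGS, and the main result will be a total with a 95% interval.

A list that stops growing early suggests that almost no species will be missed, which is when richness converges worst in the model we intend to use. That model is a data-augmented occupancy model with a Beta(0.001, 1) inclusion prior. Its inclusion indicators, which sum to richness N, can mix so slowly that R-hat lies anywhere from 1.5 to infinity. We will therefore not rely on running until every parameter passes.

**Completeness.** Using a preliminary fit, we will simulate species' occupancy ψ and detection p and take the mean of [1 − ψ(1 − (1 − p)^J)]^S for S plots and J searches.

**Convergence.** If that mean is negligible, hyperparameters will be assessed apart from N. Chains will begin with none, half and all of the added species included, and their N traces will be viewed individually. Chains resting at the observed count will not be taken as proof of precision. Persistent sticking will be reported with the result.

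**Incomplete coverage.** Should the mean exceed about 15–20%, even a converged estimate is likely to be wide and may be inflated. We will present it only as an indication of possible omissions.

**Priors.** Community means will have logit-scale normal priors with standard deviation 2.25. Together with the beta prior, these make extreme upper limits less frequent.

**Ceiling.** N will be capped at the regional pool if that is known. Otherwise, augmentation will grow until the highest tenth of the span between minimum sampled N and the ceiling contains under 1% of draws.

**Sensitivity.** We will compare priors and covariate sets, because missing predictors may give confident underestimates. We will also review the lower tail of detectability, which raises N if overstated and lowers it if understated. Nearly undetectable species will remain impossible to exclude.

Secondary questions that do not require N will use a faster, fixed-list model.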